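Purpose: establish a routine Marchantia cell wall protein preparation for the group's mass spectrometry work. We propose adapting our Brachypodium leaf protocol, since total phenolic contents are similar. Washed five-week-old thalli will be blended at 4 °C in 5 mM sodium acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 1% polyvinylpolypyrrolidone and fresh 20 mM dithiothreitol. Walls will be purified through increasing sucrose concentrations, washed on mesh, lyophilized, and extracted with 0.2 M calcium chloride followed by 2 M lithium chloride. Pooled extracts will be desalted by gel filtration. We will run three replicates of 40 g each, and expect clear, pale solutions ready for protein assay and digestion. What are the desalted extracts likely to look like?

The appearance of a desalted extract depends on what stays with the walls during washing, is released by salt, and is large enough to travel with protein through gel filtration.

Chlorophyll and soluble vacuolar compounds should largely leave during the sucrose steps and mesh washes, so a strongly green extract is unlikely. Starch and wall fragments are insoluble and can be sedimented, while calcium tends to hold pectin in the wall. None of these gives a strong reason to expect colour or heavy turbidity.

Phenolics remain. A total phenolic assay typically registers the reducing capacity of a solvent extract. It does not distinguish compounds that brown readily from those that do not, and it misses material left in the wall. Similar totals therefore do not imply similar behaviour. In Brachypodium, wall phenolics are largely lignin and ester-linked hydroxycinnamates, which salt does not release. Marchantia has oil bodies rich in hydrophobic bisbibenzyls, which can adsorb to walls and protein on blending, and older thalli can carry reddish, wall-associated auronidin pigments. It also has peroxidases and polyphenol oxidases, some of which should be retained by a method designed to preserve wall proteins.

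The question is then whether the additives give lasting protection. They may not give enough even at the outset. The reactive form of dithiothreitol is the thiolate, and pH 4.6 lies more than four units below its first pKa, so a nominal 20 mM overstates the protection available. An insoluble adsorbent also has poor access to phenolics lodged in walls. Oxidation could therefore begin as soon as the tissue breaks. Gel filtration would not undo it, since polymers and protein-bound products elute in the fraction being collected.

Chemistry identifies this risk without fixing the depth of colour, which is known only from a small amount of experimental data. Five-week-old thalli tend to darken severely, and dithiothreitol does not prevent it. The contributions of acidity, oxidases and retained phenolics remain unproven.

The desalted extracts are therefore likely to be dark brown to almost black, and doubtful material for assay or digestion. The blending buffer should be supplemented before grinding with 10 mM TCEP, which remains an effective reductant in acid, and readjusted to pH 4.6. This usually lightens the extracts to a pale brown, though a gain in protein identifications is not established. One small paired preparation, with and without TCEP, should confirm the colour difference before the three replicates are processed.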